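To name a lake bacterium, you place its ribosomal gene sequence on a tree of known relatives. Close genera differ at few bases, so a slightly faulty reference alignment can give the wrong name, and different tree methods will repeat it. In general, methods cannot expose a flaw that they all inherit.

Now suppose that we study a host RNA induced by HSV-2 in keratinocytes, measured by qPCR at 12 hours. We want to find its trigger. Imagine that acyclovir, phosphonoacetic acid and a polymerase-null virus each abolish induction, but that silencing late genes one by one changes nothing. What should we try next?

Our reason for searching among late genes is three tests with one target. They correspond to the tree methods, and the polymerase block to the alignment. Each stops replication, but also deprives the cell of templates for viral RNA. If induction needs abundant expression, we may be searching the wrong genes. Polymerase blocks mislead in HSV-1 tRNA induction, possibly for this reason. In HSV-2 it is only a suspicion.

An alignment can be repaired, but our side effect comes with the block, so we need a different block. Obtain an existing ICP4-deficient mutant and verify by qPCR that its genomes don't amplify. Compare total viral RNA against spike-ins in every condition, checking that this mutant transcribes abundantly. If it induces the host RNA, drop the replication requirement and widen the search.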